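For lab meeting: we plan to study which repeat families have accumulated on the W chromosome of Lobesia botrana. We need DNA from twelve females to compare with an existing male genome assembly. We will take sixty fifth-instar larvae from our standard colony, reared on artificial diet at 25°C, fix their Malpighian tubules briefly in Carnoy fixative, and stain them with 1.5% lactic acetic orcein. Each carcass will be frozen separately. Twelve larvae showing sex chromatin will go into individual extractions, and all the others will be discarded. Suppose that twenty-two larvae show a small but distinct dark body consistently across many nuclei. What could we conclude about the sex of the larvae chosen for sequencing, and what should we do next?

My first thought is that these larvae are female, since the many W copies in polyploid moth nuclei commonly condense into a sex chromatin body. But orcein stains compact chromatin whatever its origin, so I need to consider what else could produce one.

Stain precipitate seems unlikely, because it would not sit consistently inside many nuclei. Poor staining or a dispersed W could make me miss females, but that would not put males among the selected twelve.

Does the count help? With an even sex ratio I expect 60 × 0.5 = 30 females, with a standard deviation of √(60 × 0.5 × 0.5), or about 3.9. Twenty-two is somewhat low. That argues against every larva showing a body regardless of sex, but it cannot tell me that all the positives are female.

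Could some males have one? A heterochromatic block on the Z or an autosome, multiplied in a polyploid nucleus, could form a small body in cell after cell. But do I have any reason to think that is happening here? A block fixed on the Z or an autosome would be carried by both sexes, so nearly all sixty larvae should show it, and thirty-eight do not. I would need a block that is both polymorphic and large enough to mimic sex chromatin, and nothing about this standard colony suggests one. The W already explains a body that recurs throughout some animals and is absent from others. Smallness does not count against it, since size depends on how much of the W stays condensed.

A small body could be overlooked, though, which might explain the low count. Does that error reach my sequencing? A missed female goes out with the discards, and I need only twelve of the twenty-two positives, so it costs me nothing. It only means that I should not record the negatives as confirmed males or read a sex ratio from these slides.

I am confident that the chosen larvae are female. I would take the twelve clearest positives, extract their frozen carcasses individually and sequence them as planned.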